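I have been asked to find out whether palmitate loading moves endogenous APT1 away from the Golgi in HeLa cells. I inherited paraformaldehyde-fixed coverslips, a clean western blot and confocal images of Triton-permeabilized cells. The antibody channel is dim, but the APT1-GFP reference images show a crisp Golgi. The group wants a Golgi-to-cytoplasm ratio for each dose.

That ratio could measure background in the wrong compartment. The Golgi pattern appears to come from GFP tagging, and Triton staining can miss native APT1, which is mainly mitochondrial. I need a real baseline first.

On spare coverslips, I'll replace Triton with denaturing antigen retrieval: 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, then 5 minutes at 95°C. I'll cool, wash thoroughly, block and co-stain with TOM20. Labs report mixed results, so I'll run knockdown cells through both treatments and quantify only signal that depletion removes.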